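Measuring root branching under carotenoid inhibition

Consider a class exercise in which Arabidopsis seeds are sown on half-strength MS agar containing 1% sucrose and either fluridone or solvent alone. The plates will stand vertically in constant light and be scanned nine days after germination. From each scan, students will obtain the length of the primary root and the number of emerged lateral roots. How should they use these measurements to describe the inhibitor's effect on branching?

The choice of measurement depends on the root's history. When young Arabidopsis seedlings are moved onto fluridone partway through growth, emerged laterals can increase on the root they already had and decrease on the root they make afterwards. Such experiments need a mark at the tip on the day of transfer, so that the two zones can be scored separately.

These seeds germinate on the inhibitor. No part of the root grew out before treatment, so whole-root measurements are appropriate.

For each seedling, count all emerged laterals and trace the primary root from the root–shoot junction to the tip. Divide the count by the length in centimetres to obtain density. Then compare count, length and density with the solvent controls.

Read the three together, because density rises whenever the same number of laterals occupies a shorter root. A higher count means more emerged laterals, whereas a higher density without a higher count means only more per centimetre. For this exercise, score each root as one unit and report all three values.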